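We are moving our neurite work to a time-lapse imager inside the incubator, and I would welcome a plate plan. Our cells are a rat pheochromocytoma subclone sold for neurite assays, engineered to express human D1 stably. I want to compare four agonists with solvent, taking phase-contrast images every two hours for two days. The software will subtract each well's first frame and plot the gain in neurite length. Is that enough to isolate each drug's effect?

Subtracting the first frame removes only the neurites present at the start. Anything the cells grow unprompted during the recording stays in the curve. Your description sounds like NS-1, so check the vial. NS-1 cells stably expressing human D1 activate that receptor with their own dopamine and extend neurites in solvent alone, whichever instrument watches them. The remedy is to deplete the dopamine with reserpine, which leaves D1 able to respond.

First, decide how to carry the cells. You can grow, split and seed them in 10 µM haloperidol, though that is just one way. If you do, wash it off the day after seeding. I'd rinse generously, on the suspicion that lingering antagonist would dampen your curves. Spontaneous growth still follows the washout, so this does not replace reserpine.

Second, put 10 µM reserpine in the solvent controls and in all agonist wells. This matters more than anything else on the plate.

Third, include reserpine plus 10 µM SKF81297, a D1 agonist that brings outgrowth back within 48 hours. Reserve some untreated D1 wells and untreated parental wells, so you can see the background and the share that reserpine takes away.

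Fourth, record with identical tracing settings throughout. Keep the full curves, but make your main comparison at 48 hours: length per cell with agonist and reserpine, minus length per cell with solvent and reserpine.

Should the vial name a different dopamine-producing subclone, reserpine would be my first try, after a pilot. Film parental cells for 48 hours beside D1 cells in solvent, the antagonist SCH-23390, reserpine, SKF81297, and reserpine with SKF81297, using 10 µM of each drug. Switch if reserpine brings a high baseline down and the agonist restores growth, and keep ordinary medium if the baselines agree and the agonist works. If the vial says NS-1, make your first recording in reserpine.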